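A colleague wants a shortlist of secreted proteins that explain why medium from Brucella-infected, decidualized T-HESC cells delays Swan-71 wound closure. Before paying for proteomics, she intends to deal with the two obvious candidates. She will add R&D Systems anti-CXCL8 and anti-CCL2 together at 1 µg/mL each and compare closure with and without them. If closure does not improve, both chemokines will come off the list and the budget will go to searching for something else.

In this assay, the two antibodies restore closure at 0.5 µg/mL each, yet at 1 µg/mL each they fail to rescue and also slow cells in control medium. Her plan would therefore strike two real contributors from the shortlist and launch a search on a false premise. The favored, though unproven, explanation is that too much antibody strips out a basal supply of chemokine that migration depends on.

The main correction is to halve the dose of the pair. She should give it 1 hour in the medium before use and keep it present throughout the 18-hour assay. Each antibody should also be tried separately at 0.5 and 1 µg/mL, bearing in mind that one alone at the lower dose can fail where the two succeed.

Every antibody condition needs a twin in control medium. Both media also need wells with no antibody and wells with the same total amount of isotype. The benchmark for rescue is the unblocked control. She should leave both chemokines on the shortlist and place the proteomics order only after running that plate.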